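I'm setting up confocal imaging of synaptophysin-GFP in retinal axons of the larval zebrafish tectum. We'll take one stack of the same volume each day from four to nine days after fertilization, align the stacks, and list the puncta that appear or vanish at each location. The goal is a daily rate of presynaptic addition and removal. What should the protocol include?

Include a test of whether location identifies a punctum. In some developing mammalian axons, labeled presynaptic puncta, even large ones, can move within minutes, and some split or merge. A relocated punctum can then be logged as one removal and one addition. That doesn't settle what your retinal axons do, but it is a reason to look.

On days four and nine, record a stack every 30 seconds for 30 minutes, using 1 µm z-steps. Put the first and last stacks through your planned analysis as though they were a day apart. Where neighbors slide together or flicker, correct the alignment or detection. Next, trace each apparent addition and removal through the intervening stacks in 3D. If moves, splits and merges contribute negligibly, verify this across several hours, and then calculate your daily rates.

If they contribute appreciably, or movies aren't feasible, measure count/volume with constant settings, excluding sessions in which mean punctum brightness changes. Average days 4–6 as D₁ and days 7–9 as D₂, inspect each field, and report net density change as 100 × (D₂ − D₁)/D₁.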